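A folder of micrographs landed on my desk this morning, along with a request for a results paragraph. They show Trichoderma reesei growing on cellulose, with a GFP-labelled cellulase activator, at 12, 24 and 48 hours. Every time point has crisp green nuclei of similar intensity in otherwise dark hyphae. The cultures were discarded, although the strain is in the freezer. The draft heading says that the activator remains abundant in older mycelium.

Pictures like these arise whenever fluorescent GFP sits in nuclei, whether or not it is still attached to anything. Proteases can remove the activator and spare the tag, which apparently escapes poorly from nuclei in this species. That explanation is partly inferred, but these images cannot exclude it.

So today I will write, "Nuclear GFP fluorescence persisted. The amount of intact activator was not determined and could have declined."

To justify the heading, I must regrow the strain, freeze biomass at each imaging session, and extract it cold with protease inhibitors. Then I will run an anti-GFP Western with about 20 µg per lane, covering the full-length fusion through free GFP near 27 kDa. Untagged, lightly loaded GFP-only and stable-fusion controls go alongside.

From unsaturated bands I want the full-length signal corrected for loading, and its share of all GFP-specific signal. If that share stays high, I can use the images. Otherwise the full-length band is my measure of abundance, and any statement about nuclear amounts needs blots of nuclear fractions.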